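On a worm plate containing 4 mM auxin from an ethanol stock, the bacterial lawn grows poorly. We don't know whether the solvent or the acid is responsible. The auxin is there to destroy a tagged protein, but the lawn is dinner, so slow growth attributed to that protein could be hunger.

Early-weaned mouse pups, separated from their mothers, also grow poorly on recovery gel, while those on wet chow do almost normally. The gel lacks vitamins and is low in protein, which possibly explains it. In either case food is visibly present, so nobody asks whether it suffices.

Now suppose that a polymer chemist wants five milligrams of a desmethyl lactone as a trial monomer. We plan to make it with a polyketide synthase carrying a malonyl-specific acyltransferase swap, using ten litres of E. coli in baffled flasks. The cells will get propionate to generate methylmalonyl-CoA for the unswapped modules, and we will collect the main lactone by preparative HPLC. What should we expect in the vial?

We are ordering a product without checking the stock of one raw material, and production falls to whatever that stock allows. Our thin lawn is the malonyl-CoA pool. In propionate-fed cells it is so small that the swapped module can mostly use methylmalonyl-CoA, so we may well bottle the methyl compound and abandon a workable route.

A pup can simply be handed chow, but these cells need equipment to use their supplement. Add matC and matB for malonate uptake and activation, then feed 20 mM each of neutralised sodium malonate and propionate. The ratio can improve over a hundredfold, yet the desired titre may reach only about 1 mg/L. Titrate malonate in small cultures, watching for slowed growth, and size the batch from the supplemented desmethyl titre.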